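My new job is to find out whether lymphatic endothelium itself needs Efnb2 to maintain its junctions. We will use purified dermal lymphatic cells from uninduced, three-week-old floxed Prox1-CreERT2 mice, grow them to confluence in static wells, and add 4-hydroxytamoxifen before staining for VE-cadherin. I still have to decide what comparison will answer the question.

Deleting everywhere and then blaming the cells in view gives me pause, since they might be suffering from a failure elsewhere. In an ear, broken collectors can disorder the buttons of capillaries that still have the gene, probably because lymph no longer leaves properly.

For that to happen, though, there must be a downstream vessel to fail. My monolayers drain into nothing, and deletion begins only after the cells have left the mouse. Any effect of gene loss has to arise within the cultured endothelium.

An ordinary comparison will do. I'll treat Cre-positive, unfloxed cells identically, match passage and density, confirm deletion, and score junctions blind across independent isolations.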